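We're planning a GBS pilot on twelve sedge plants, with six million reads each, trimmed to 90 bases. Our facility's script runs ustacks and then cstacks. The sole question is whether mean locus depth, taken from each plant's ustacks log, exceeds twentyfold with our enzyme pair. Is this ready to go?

**Best answer:** Your script ends by combining samples, and any figure taken after such a step inherits its unreported losses. With deep libraries, cstacks can shed most shared tags. That's why, for SNP discovery, people instead pool sample-labelled consensus sequences, rerun ustacks with `-m 1`, filter on presence and collapse tags at least 98% identical before aligning.

To mislead you, however, the loss has to come before the measurement. Your depths are logged for each plant before cstacks starts, so they would be identical whether its catalogue were complete or nearly empty. Run the script unchanged and read your answer from the logs.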